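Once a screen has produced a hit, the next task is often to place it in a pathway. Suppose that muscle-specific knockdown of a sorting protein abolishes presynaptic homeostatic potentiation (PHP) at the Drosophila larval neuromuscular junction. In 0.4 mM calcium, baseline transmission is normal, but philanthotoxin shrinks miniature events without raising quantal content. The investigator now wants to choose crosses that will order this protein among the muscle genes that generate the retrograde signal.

Those crosses presuppose an induction defect, which has not been shown. PHP can be induced normally yet go unexpressed in low calcium, even after a muscle-only knockdown with a normal baseline. A complete block may disappear at physiological calcium.

First, therefore, repeat the assay at 1.5 mM, with treated and untreated groups of both knockdown and control. Keep magnesium fixed and use two-electrode voltage clamp, because large potentials sum nonlinearly. Divide mean evoked amplitude by mean miniature amplitude to obtain quantal content, and compare treatments within each genotype. Full compensation doubles it when miniatures halve. Recheck baseline release too.

If PHP returns, locate the transition using 0.5, 0.7 and 1.0 mM. Then incubate with toxin at 0.3 mM, change to 1.5 mM and record immediately, since induction takes only seconds to minutes. Full compensation argues for intact induction, which can be cross-checked in a GluRIIA mutant background. The crosses should then address calcium-sensitive expression.

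If PHP fails throughout while controls compensate, the gene is required across that range, although the failing stage remains unidentified.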